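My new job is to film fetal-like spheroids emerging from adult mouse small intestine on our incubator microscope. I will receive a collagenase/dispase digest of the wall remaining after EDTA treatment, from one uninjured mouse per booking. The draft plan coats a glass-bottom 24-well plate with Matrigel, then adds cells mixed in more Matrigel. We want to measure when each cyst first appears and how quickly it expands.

The coating looks reassuring, but I need to think about what the cells actually touch. In this draft they are surrounded by gel from the start, just as in a dome. They never get to attach and spread on a surface, and without that I could expect around two thirds of my bookings to show no spheroids.

I will keep the base, using 150–200 µL and letting it set fully. The washed cells will go on in 250 µL of liquid EGF/Noggin/R-spondin medium and sit for an hour at 37°C. Only then will I ease off the liquid and add 100–150 µL Matrigel. When that is firm, I will feed with 500 µL of the same medium plus 10 µM Y-27632, scheduling a change to basal medium at 48 hours.

I should check that the objective can focus through the base, and film beyond day six, when cysts should be evident. As this approach rests on one group's experience, I will also plate some of the first digests the original way. If a mouse gives nothing, I will examine attachment first.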